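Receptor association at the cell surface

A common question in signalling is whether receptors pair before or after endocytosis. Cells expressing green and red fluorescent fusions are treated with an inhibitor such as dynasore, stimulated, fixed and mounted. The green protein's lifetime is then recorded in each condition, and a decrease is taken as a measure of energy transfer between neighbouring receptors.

This interpretation assumes that the photons come from the donor. Dynasore, however, emits in both channels, and can remain throughout the mountant despite fixation, permeabilisation, borohydride and rinsing. An eGFP lifetime near 2 ns may then read as about 0.7 ns, imitating very efficient transfer. Donor-only cells given the same treatment expose the error without reliably correcting it, because the drug's share of the light depends on expression and donor quenching.

Test the compound beforehand. Carry empty wells, untransfected cells and donor-only cells through the whole protocol with drug or vehicle, and examine the images before masking or background subtraction. If the drug produces a diffuse glow or shortens the donor-only lifetime, consider dynamin knockdown or dominant-negative dynamin. Evidence for this interference is limited to fixed cells, so these blanks must decide for your conditions.

Finally, excite the donor with polarised light and measure anisotropy in the acceptor channel. True transfer lowers both lifetime and anisotropy. A shorter lifetime with higher anisotropy suggests immobilised dye.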